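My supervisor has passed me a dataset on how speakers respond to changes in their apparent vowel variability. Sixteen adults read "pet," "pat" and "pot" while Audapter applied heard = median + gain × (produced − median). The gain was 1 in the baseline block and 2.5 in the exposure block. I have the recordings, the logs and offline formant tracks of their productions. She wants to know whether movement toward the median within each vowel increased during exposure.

Can I describe this manipulation by its setting? That becomes unsafe when the gain is meant to shrink or remove natural deviation. The intended remainder is then so small that errors from formant estimation and filtering can dominate it, and a supposed clamp may deliver only a partial reduction.

Our exposure gain is 2.5, however, and no block goes below 1. The requested deviations are large relative to those errors, and Audapter magnifies about as instructed. I'll use the programmed gain as the condition label and get on with the usual analysis.

From the production tracks, I'll average F1 and F2 over 5–30% and 40–60% of each vowel, after the routine screening for mistracked tokens. I'll convert them to cents from the baseline median for that speaker, vowel and window, and calculate the distance from the median. Early distance minus middle distance gives each trial's centering.

Then I'll average by speaker and block and make a paired comparison of exposure with baseline. My supervisor will get the change in centering at gain 2.5, with its confidence interval.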